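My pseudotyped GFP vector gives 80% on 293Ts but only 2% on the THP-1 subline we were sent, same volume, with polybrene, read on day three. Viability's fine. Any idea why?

Most likely it's a combination of too little vector and inefficient entry. THP-1s are considerably harder to transduce than 293Ts, and 80% on 293Ts may be only about 1.6 infectious units per cell. Which envelope and promoter are you using? Those decide how far a higher dose will get you.

- If it's VSV-G, dose is the first thing to fix. Try concentrated vector at 293T-based MOIs of 5, 20 and 50, spinning at 800 to 1,000 g for 60 to 90 minutes at 32°C with 4 to 8 µg/ml polybrene.
- With another envelope, the subline may have little of its receptor. Ask the sender whether it's been edited or selected, and switch to VSV-G unless the envelope is the point of the experiment.
- A CMV promoter can be weak in THP-1s. Look for a dim shift of the whole population, reread on day six, and consider SFFV or EF1α.
- Differentiated or stressed cells restrict lentivirus through SAMHD1 and interferon responses. Use log-phase, mycoplasma-free cells, and transduce before any PMA treatment.

The quickest test is your vector beside a known good VSV-G GFP vector, on both this subline and standard THP-1s. If only your vector fails, suspect its envelope or promoter. If both fail only on the subline, suspect the cells. For a stable line, sorting the 2% is a reasonable fallback.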